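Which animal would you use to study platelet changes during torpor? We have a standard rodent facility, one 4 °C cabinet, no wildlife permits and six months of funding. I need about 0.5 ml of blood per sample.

I'd use Syrian hamsters. They are commercially bred, need no wildlife permit and easily give 0.5 ml at terminal sampling. Their platelet response is also well described, with counts falling by roughly 90% in deep torpor and recovering within about two hours of arousal. Freely fed, they could use most of your six months getting started, so I'd trigger hibernation by rationing. Confirm now that your facility and ethical approval can cover this, since animals that fail to arouse can die.

1. Order about 30 adults of one sex, if the cabinet holds 22 single cages, aiming for 115 to 135 g when rationing starts. Keep eight as warm controls.
2. Give the 22 three full weeks in the cold with eight hours of light, food, water and deep bedding, as shorter acclimation risks failed cycling. Then clear hoards and feed 10 g, 5 g the next day and 3 g daily thereafter. Expect onset about ten days later, rather than months. The timing and best food aren't firmly established, so start a few first. Check breathing daily and set weight-loss and bout-length limits.
3. Follow bouts with motion sensors. Sample six to eight animals on day two of a bout and a similar number two hours after rewarming. Take cold, rationed controls before their first bout, since underfeeding may itself affect platelets.
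4. Collect by cardiac puncture under terminal anaesthesia, within minutes of disturbance, and record body temperature. Use separate animals for each state, since handling triggers arousal and 0.5 ml is too much to take repeatedly.
5. Use EDTA for counts and one part 3.2% citrate to nine parts blood for function tests. Torpid blood flows slowly, so preload the syringe with anticoagulant and check a smear for clumps, which can mimic a real fall. Keep samples off ice, as chilling alters platelets.

If approval will take more than about three months, or you have no light-controlled space, use mice instead. An overnight fast at about 20 °C often induces torpor, particularly in females, and a terminal bleed from a 25 g mouse can give 0.5 ml, though less reliably when torpid. You would have data within weeks, but the torpor is brief and shallow, so expect a smaller platelet change and include fasted, non-torpid controls.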